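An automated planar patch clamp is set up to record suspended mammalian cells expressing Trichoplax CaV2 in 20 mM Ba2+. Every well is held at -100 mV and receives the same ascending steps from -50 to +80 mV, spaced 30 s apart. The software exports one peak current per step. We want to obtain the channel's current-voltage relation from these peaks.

Write sweep n's peak as I(n) = A(n) × F(V(n)), where F is the desired relation and A is the fraction of current remaining. For this channel in Ba2+, A falls with successive pulses, even with 60 s rests. Because voltage rises with n, positive steps are under-read, probably shifting the peak negative. Averaging wells preserves this shared bias.

Recovering F therefore calls for constant A. Program 50 ms at -200 mV immediately before every test step, which stops the decay by an unknown mechanism. Confirm that repeated +10 mV steps now give equal peaks with steady leak.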